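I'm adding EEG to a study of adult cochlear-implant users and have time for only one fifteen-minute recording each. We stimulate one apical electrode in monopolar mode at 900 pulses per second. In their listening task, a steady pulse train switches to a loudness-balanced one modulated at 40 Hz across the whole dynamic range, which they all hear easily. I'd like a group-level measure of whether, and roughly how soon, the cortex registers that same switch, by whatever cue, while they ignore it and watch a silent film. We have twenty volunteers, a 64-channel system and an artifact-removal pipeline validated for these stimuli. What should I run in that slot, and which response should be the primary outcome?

The event of interest is a switch within ongoing stimulation, the listeners will be ignoring it, and I have fifteen minutes to learn whether and roughly when cortex responds. That suggests the acoustic change complex, the N1 and P2 following a change in a continuous stimulus.

That response is usually interpreted as sensitivity to one feature, which assumes nothing else changes. Modulation across the whole dynamic range could introduce a brief loudness cue or recruit different fibres at its peaks, despite balancing. But any cue counts here, so these are legitimate parts of the switch.

Electrical stimulation also brings an artifact that changes exactly when the stimulus does, and monopolar mode makes it large. That would be my main worry without a pipeline validated for these stimuli. With one, I see no reason to redesign the experiment.

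The 40 Hz rate makes a steady-state response tempting, but that measures sustained envelope following, includes subcortical contributions and does not directly time detection of the switch. A mismatch design would spend most of the slot on standards to obtain a smaller signal. Inattention should be tolerable because the change is so salient, and a few seconds between switches should limit adaptation.

I would run continuous stimulation, alternating a steady segment jittered between 1.5 and 2.5 seconds with one second of modulation, using the listening task's levels and starting phase. Fourteen minutes gives about 280 steady-to-modulated switches, and I would average only that direction. The primary outcome would be the change complex's N1–P2 amplitude at a preselected frontocentral cluster, with N1 latency giving approximate timing, probably around 100 to 150 milliseconds. My one precaution would be to fix both measurement windows beforehand and test the difference between their mean voltages, since picking peaks produces an amplitude even from noise. With twenty people who all hear the switch easily, I am quite confident of a clear group response.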